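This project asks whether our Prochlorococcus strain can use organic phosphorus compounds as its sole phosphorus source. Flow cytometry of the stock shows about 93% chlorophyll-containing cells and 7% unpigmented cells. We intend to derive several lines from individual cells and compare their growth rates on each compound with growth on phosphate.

Growth will be attributed to Prochlorococcus alone only in verified pure lines, because heterotrophs could release phosphate for it. Pour-plate colonies often retain such bacteria, while liquid dilution removes support that single cells often need.

**Line preparation.** We will embed 100,000 live helper bacteria per mL in 0.3% seawater agarose containing Pro99 nutrients, 1 mM sulfite and 6 mM bicarbonate. A freshly overlaid 0.2 µm polyethersulfone filter, which permits chemical exchange, will receive 10 µL spots averaging λ = 1.25, 2.5 or 5 cells. Spots will be dried completely to immobilize contaminants, then incubated for four to six weeks.

**Inclusion criteria.** We will pick from the most dilute spots, requiring roughly λ colonies per spot and an empty fraction near exp(−λ). Lines must leave marine broth clear for three days and show no SYBR-stained cells lacking chlorophyll, including after scale-up.

**Contingency.** Some strains resist this purification. If only undiluted control spots grow, we will change helpers.

**Comparison.** Each line's exponential growth rates will be compared with its phosphate and phosphorus-free controls, with purity rechecked at harvest.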